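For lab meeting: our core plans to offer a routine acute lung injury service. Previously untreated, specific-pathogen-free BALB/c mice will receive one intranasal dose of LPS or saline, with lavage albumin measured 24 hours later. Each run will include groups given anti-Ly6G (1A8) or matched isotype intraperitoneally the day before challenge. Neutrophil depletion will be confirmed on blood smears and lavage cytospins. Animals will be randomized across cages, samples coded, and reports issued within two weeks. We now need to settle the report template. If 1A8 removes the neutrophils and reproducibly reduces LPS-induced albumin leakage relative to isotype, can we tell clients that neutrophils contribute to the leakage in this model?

The proposed claim is that neutrophils contribute to leakage. It would be wrong if 1A8 lowered lavage albumin by some route other than removing them, or if the apparent depletion were false.

False depletion is a familiar problem when bound 1A8 masks Ly6G from a flow cytometry antibody. Here neutrophils are identified by morphology in both blood and lavage, so masking cannot explain their absence. Marrow rebound and anti-rat antibodies can undermine prolonged treatment, but these mice are previously untreated and the experiment ends about two days after dosing. Any surviving neutrophils would also tend to shrink the effect.

Loss of another cell type would be a serious concern with anti-Gr-1, which also targets Ly6C-bearing monocytes. Clone 1A8 is selective for Ly6G, and the matched isotype controls for the injection and general effects of rat IgG. The isotype does not reproduce the clearance of antibody-coated neutrophils, which could conceivably dampen macrophage responses to LPS. That is the strongest remaining alternative, but it would have to account for essentially the whole reduction, with the neutrophils themselves contributing nothing. Clearance occurs largely in liver, spleen and marrow, the challenge is delivered to the airway, and activated neutrophils have well-established means of disrupting the alveolar barrier, so this is unlikely.

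Variable intranasal delivery and lavage recovery add noise, but randomization, coding and reproducibility across runs make a consistent bias implausible. The saline groups establish that the leakage is induced by LPS. Albumin is also a plasma-derived marker, so its fall is not simply the loss of protein released by neutrophils, as part of a fall in total protein might be.

The risk of misleading clients is low, because the claim asserts neither a sole cause nor a particular mechanism. When the stated results are obtained, the template can say that neutrophils contribute to LPS-induced albumin leakage at 24 hours in this model.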